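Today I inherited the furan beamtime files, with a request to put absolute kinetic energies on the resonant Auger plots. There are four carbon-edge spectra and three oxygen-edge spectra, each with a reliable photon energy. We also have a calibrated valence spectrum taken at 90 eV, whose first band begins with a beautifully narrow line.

That line tempts me, but motion in the core-excited state could bury it among other vibrational peaks. What I need is an envelope that survives excitation.

After matching resolutions, I'll superimpose the isolated participator (one-hole) bands on their 90 eV versions, letting height and offset float. The least altered band with a clear peak wins, and I'll judge each edge separately. That peak takes its own binding energy from the direct data, BE_ref, which need not be adiabatic. Then I'll slide each whole spectrum until the peak sits at hν − BE_ref.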